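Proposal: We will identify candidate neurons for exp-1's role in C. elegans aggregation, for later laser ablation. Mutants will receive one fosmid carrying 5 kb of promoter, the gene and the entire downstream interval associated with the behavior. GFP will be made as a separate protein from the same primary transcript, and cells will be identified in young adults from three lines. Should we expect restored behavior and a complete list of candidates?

Review: Many readers will ask whether GFP impairs the receptor, but the two are separate proteins here.

The weaker assumption is that a construct containing the mapped region contains all the relevant regulation. Genetic mapping can point only to places where the parental strains disagree. Any element that they have in common goes unnoticed, even if it is essential and tens of kilobases away.

Your downstream interval is such a place of disagreement, and the fosmid's ends are arbitrary with respect to everything else. I expect aggregation to remain mutant. You may nevertheless see convincing green neurons, and the danger is that you will spend months ablating cells from a list that omits the important ones.

The mapped interval does not mark the extent of DNA needed for rescue. Social behavior is restored by two overlapping exp-1 fosmids totaling about 70 kb, and by neither separately. The extra sequence probably supplies enhancers or prevents silencing, although it isn't known which, or whether both flanks are required. Please rebuild the reporter in such a pair, keeping about 26 kb upstream as well as 40 kb downstream. Inject each at about 10 ng/µL, include single-fosmid and marker-only controls, and assay at least three lines per mixture three times. Then trim the ends, and choose ablation targets only from lines in which aggregation is rescued.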